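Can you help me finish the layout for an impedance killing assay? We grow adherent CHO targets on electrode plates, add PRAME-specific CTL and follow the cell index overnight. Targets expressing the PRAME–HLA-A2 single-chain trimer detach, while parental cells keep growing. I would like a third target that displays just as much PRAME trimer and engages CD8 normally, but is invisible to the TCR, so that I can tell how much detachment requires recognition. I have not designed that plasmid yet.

Give the third target a PRAME trimer carrying V152E, with position 152 counted from the start of the mature heavy chain. This α2-helix change offers the best starting chance of removing recognition while keeping display and CD8 engagement.

Killing accumulates overnight, so even weak recognition can erode your control monolayer. That makes the well-known K66A substitution risky: it disrupts many TCRs but can leave others responding. It may also reduce surface levels, tethered peptide notwithstanding, and an impedance trace cannot separate those effects.

Validate by flow cytometry first, as V152E has a short track record and may not suit your CTL. Three hours with transient transfectants should produce no more CD107a, IFN-γ or TNF than parental cells do. Demand the same of stable clones sorted to match a bright wild-type line. Test CD8 function separately by asking whether a nonstimulatory V152E trimer enhances activation by a little wild-type agonist on the same cell.

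Then plate parental, wild-type and V152E targets, each with and without CTL, and normalise each line to its own CTL-free wells.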